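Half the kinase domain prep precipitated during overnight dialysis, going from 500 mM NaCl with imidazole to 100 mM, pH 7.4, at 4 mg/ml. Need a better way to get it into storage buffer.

The likeliest cause is the drop in salt, so I'll keep it high and swap overnight dialysis for a desalting column. I'll equilibrate a PD-10 in cold 25 mM HEPES pH 7.5, 300 mM NaCl, 10% glycerol and 0.5 mM TCEP, load 2.5 ml at 1 to 2 mg/ml and elute with 3.5 ml. Gel filtration in the same buffer is better if I also need to remove aggregates.

If the calculated pI is near 7.4, I'll move the pH about a unit away. Leached nickel can also aggregate His-tagged protein as the imidazole leaves, so I'll add 1 mM EDTA to the eluate before exchange.

To tell these apart, I can exchange small samples on spin columns into 100, 300 and 500 mM NaCl at two pH values, with and without EDTA, then spin the next morning and measure the soluble protein. If nothing holds, I'll try 50 mM each of arginine and glutamate, or ADP with magnesium if the assay allows it.

For the current prep, I'll spin out the precipitate, bring the supernatant to 300 mM NaCl and check its activity. The pellet isn't worth rescuing. I'll concentrate only as far as needed and snap-freeze single-use aliquots for storage at −80 °C. Dilution into the assay will take care of the extra salt.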